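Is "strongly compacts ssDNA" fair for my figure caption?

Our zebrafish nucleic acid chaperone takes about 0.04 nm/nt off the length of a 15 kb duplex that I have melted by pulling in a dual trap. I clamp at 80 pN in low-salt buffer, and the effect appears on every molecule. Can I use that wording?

Best answer: Not yet. Melted DNA usually retains its slack second strand. A protein that links the strands splits the tension, so both retract without being compacted, just as reproducibly.

Take the bare ssDNA extension at 80 pN and subtract that at 40 pN. You get roughly 0.60 − 0.55 = 0.05 nm/nt, so partial linking could explain your entire signal.

Not every protein does this, so test yours. Attach both beads to one strand, remove the other with exonuclease, and remeasure with matching force, buffer and occupancy. Base your caption on that result.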